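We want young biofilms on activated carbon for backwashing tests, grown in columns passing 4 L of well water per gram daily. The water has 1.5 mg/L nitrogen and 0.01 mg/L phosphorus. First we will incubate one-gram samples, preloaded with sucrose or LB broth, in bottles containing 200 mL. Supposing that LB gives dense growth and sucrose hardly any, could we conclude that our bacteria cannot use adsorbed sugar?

You needn't fear a lifeless inoculum, since the same water would have produced dense growth with LB. I would look instead at how little your test provides compared with the real setting. Living things denied one requirement can seem to lack an ability that they possess. Cultured retinal cells show no nitric oxide response to red light in fuel-free buffer, but do respond when given pyruvate, possibly because it feeds respiration.

Your bacteria would have fuel, but only 0.002 mg phosphorus per bottle, unless LB supplied more. Their failure would probably reflect mineral shortage, so you could draw no such conclusion, and might discard your better preload.

Count the minerals arriving over the whole run. Using 10 mg of sugar carbon takes about 1.2 mg nitrogen and 0.26 mg phosphorus. In eight days each gram in your columns meets 32 L, containing 48 and 0.32 mg. Under flow, sucrose remains adsorbed and can yield several times more biofilm than LB. Load 24 mg per dry gram, and run small sucrose, LB and unloaded columns together. If minerals were the obstacle, sucrose should now lead. Schedule backwashing near day eight, because the gain fades afterwards.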